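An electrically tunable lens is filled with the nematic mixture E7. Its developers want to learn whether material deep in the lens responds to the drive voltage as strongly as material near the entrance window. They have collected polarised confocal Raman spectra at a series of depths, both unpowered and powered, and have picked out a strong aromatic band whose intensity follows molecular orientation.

Write that band's intensity as S = G × A, where A describes orientation and G describes collection. Switching changes the refractive index and hence the focus, so G depends on voltage and depth. Therefore S_off/S_on = (G_off/G_on)(A_off/A_on), and its depth trend may be mostly optical.

A polarisation-insensitive band of the mixture gives N = kG, with k constant. Dividing eliminates G, leaving R = (S_off/N_off)/(S_on/N_on) = A_off/A_on. Compare R across depths.

The 625 cm⁻¹ reference used for 5CB is only a candidate in E7. Confirm that it stays constant as you rotate the polarisation on an aligned, untwisted sample.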